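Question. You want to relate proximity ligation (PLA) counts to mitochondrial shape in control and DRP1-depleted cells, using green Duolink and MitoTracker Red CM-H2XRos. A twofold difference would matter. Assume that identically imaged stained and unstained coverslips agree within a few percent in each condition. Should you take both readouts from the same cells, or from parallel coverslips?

Model answer. Sharing cells between readouts invites the question of whether labelling for one distorts the other. It can here in principle, since MitoTracker loading before fixation can lower PLA counts by an unknown mechanism.

To mislead, however, the loss must be appreciable beside the effect sought, or differ between groups. The stated agreement excludes both. It holds in each condition, under matched imaging, and a few percent cannot create or conceal a twofold change.

Use the same cells, which preserves the pairing between each cell's count and its mitochondrial shape. Load the dye, fix and perform PLA as usual. Count spots in projections of whole-cell stacks with a common threshold, and judge their location in single planes.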